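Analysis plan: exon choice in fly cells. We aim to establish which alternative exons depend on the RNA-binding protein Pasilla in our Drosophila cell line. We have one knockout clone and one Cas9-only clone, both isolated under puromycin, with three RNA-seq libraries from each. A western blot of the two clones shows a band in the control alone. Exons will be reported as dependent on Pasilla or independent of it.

Calling unchanged exons independent assumes that the control contains normal amounts of Pasilla. A selected clone can keep its band yet express far less, exposing only the most sensitive exons. How often this happens is unknown, so we will first blot the control against serial dilutions of parental lysate, with a loading marker. If it falls short, we will substitute a clone near the parental level. We will calculate included/(included + skipped) in parental cells as well. Until the level is verified, unchanged exons will be reported as "no detectable difference between clones; regulation at normal levels remains possible."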